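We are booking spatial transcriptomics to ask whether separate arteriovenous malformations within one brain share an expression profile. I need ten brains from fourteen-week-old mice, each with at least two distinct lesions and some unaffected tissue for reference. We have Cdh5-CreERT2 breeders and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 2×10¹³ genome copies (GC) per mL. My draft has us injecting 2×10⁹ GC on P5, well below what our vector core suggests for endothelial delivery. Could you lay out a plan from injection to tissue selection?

Your comparison depends most on lowering that dose. The core's advice is meant for widespread delivery, but you need only a few initiating events. Even 1×10⁹ GC yields nearly 60 lesions and compromises survival, putting both your endpoint and your reference tissue at risk.

1. **Derive the dose from the count.** Mean lesions are roughly dose/(1.6×10⁷ GC). Begin near 3×10⁷ GC for about two per brain.

2. **Calibrate this lot.** The relationship has little data behind it, and titres vary between facilities. Pilot 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording counts, spacing and survival to fourteen weeks. Repeat this if the capsid, promoter, background or injection age changes.

3. **Dilute serially.** Use PBS with 0.001% Pluronic F-68. Dilute 1:100, then 1:10, then combine three parts with seventeen parts diluent. This gives 3×10⁹ GC/mL.

4. **Induce on P5.** Inject 10 µL retro-orbitally under anaesthesia, and give 100 µg tamoxifen in corn oil subcutaneously in that session. Give Cre-positive controls empty vector and tamoxifen.

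5. **Enrol enough pups.** With Poisson counts averaging 1.9, about 57% of brains have two or more lesions. If 80% of mice survive, you need 10/(0.80 × 0.57), or about 22 Cre-positive pups. Update both fractions from the pilot, and add spares for lesions that lie too close together.

6. **Watch for overdosing.** Deaths near weaning or dozens of lesions call for at least a tenfold reduction. Examine the spinal cord and spleen, which can also bleed.

7. **Search each whole brain.** Lesions appear unpredictably and may span only 300–500 µm. In additional mice, confirm feeding arteries and draining veins by latex infusion and clearing.

8. **Select the tissue.** Take two well-separated lesions and a distant reference region per brain. When interpreting the profiles, remember that viral KRAS overexpression may differ from human disease.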